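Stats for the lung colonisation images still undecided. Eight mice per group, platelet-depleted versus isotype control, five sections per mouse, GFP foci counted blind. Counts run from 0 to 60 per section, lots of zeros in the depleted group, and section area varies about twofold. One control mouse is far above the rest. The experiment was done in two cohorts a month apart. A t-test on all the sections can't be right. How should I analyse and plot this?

Use the mouse as the unit. Sum foci and area across its five sections, then fit a negative binomial regression with treatment and cohort as fixed effects and log total area as an offset. In R, that is MASS::glm.nb(foci ~ group + cohort + offset(log(area))). Report the rate ratio with its 95% confidence interval. This usually handles the zeros without zero inflation, and assumes both cohorts contained both groups.

Keep the high control unless you find a technical fault, and show the estimate without it as a sensitivity check. If the fit is poor, use a cohort-stratified rank test (van Elteren) on mouse densities.

Plot foci per mm² with one dot per mouse, symbols for cohort and a median bar. A square-root axis keeps both zeros and the high mouse visible.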